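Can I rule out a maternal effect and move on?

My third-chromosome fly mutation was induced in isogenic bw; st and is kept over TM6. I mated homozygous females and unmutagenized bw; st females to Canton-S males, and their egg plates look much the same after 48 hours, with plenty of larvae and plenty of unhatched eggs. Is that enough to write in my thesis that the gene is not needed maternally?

No. The bw; st parent may itself lose about half its eggs, apparently before the first mitosis ends, so matching hatch rates can conceal different failures. Evidence for this is limited, so check your stock by running mutant/TM6 sisters alongside both groups. Sisters alone could exaggerate the effect.

DAPI-stain embryos fixed about 50 and 90 minutes after laying. Compare mitotic cycles by ordinal regression, accounting for time, both with and without the parent's arrest class in every genotype. Look for controls that agree after exclusion while the mutant differs from both. Same-stage defects require outcrossing or rescue.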